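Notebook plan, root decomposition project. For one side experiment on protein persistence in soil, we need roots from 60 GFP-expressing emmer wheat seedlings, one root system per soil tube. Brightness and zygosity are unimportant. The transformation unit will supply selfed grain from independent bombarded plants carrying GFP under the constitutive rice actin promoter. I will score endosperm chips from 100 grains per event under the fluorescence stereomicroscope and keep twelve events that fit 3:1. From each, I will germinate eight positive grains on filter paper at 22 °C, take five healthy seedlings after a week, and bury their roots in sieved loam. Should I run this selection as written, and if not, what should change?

The material you score is grain endosperm, while the material you bury is a week-old root, so the selection depends on how well one predicts the other. Genetically, it predicts well. Embryo and endosperm receive matching parental alleles, so a positive chip should almost always mean a transgenic seedling. Triploid dosage can alter brightness, but you do not need uniform brightness or zygosity.

Expression is less secure. The rice actin promoter is normally active in roots, but bombardment often inserts multiple or rearranged copies, and each event has its own chromosomal setting. An event can express in endosperm yet be silent in roots. A 3:1 ratio does not exclude this, because a cluster of copies segregates as one locus. All twelve events would have passed the same endosperm test, with none examined in the tissue you need.

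That matters because siblings are likely to share the fault. One silent event would put five root systems without GFP into your tubes, and their lack of signal could later be read as rapid protein loss. After burial you could not tell the difference. Beforehand, the roots are already exposed on filter paper and you have the microscope, so looking costs little, provided you can distinguish GFP from root autofluorescence.

The numbers are otherwise comfortable. Germinating 96 grains for 60 tubes allows for some losses from chipping and some rejected seedlings, and nothing in your aim requires exactly five from each event.

Run it with one addition: just before burial, view each root system beside a non-transgenic root of the same age, and bury only those clearly showing GFP, filling gaps with spare positive seedlings from any event. I expect most events to pass, but silent roots are a real risk that endosperm scoring cannot exclude.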